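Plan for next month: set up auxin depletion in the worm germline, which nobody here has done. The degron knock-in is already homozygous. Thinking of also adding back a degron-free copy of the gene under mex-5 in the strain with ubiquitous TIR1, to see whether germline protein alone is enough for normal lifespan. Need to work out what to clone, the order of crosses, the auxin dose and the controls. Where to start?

I'll start by ordering TIR1 strains and testing depletion before building on it. I need sun-1p::TIR1 for the germline and a broad driver for the lifespan experiment. The usual eft-3p::TIR1 is effectively somatic, so if that's my "ubiquitous" line, it may already spare germline protein. I'll check that first, and combine both drivers if necessary.

The only thing to clone is mex-5p::degron-free cDNA::fluorescent tag::tbb-2 3' UTR. I'll use cDNA with synthetic introns, since native introns could carry somatic enhancers and fake a germline rescue. It goes in single copy, unlinked to the knock-in and TIR1, and I'll check for somatic signal and germline silencing. The intestine needs a close look, since it influences lifespan and its autofluorescence can hide dim expression, so I'll compare long exposures with untagged worms of the same age.

I'll cross each TIR1 into the knock-in while making the insertion, then cross in the add-back last, genotyping by PCR. That makes lifespans a job for the following month.

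For dose, I'll pilot 0.1, 1 and 4 mM IAA in NGM, expecting to use 1 mM, with plates kept dark. Depletion gets checked by imaging or western at 2, 6 and 24 hours. If it's leaky without auxin, I'll switch to TIR1(F79G) with 5-Ph-IAA.

Lifespans need TIR1 alone, degron alone, degron plus TIR1, and the add-back strain, each on auxin and vehicle, since auxin itself can affect lifespan. I'll run about 100 worms each from L4, three times, without FUdR. Rescue only means something if depletion changes lifespan.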